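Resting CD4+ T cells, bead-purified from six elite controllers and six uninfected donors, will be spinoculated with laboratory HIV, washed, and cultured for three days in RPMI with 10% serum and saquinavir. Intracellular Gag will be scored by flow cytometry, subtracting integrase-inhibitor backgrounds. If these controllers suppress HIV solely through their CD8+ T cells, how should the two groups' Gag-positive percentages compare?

I first ask what still differs between the groups after purification. The proposed suppressors, CD8+ T cells, have been removed. A few could remain, but with good purity they would be too scarce to eliminate much of the infected population in three days. Controllers also carry their own HIV, but in far too few cells to affect this percentage.

Could spinoculation or virus exposure activate the cells? Spinning can alter actin and signalling, but it does not normally produce full activation. Both groups get the same treatment, so controllers' cells would need to respond substantially differently. Their HIV-specific CD4+ cells might, but these are a small minority.

I also wonder whether the background really cancels. Input virions contribute Gag, and donors may bind different amounts. Each donor's integrase-inhibitor well contains that same input signal, so subtraction should largely remove it. Saquinavir prevents spread while allowing Gag synthesis, so small differences won't be amplified over successive rounds.

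If control is solely through CD8+ T cells, I expect similar background-subtracted Gag-positive percentages in both groups. They should be low, as expected for resting cells, with overlapping donor variation and no systematic reduction in controllers.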